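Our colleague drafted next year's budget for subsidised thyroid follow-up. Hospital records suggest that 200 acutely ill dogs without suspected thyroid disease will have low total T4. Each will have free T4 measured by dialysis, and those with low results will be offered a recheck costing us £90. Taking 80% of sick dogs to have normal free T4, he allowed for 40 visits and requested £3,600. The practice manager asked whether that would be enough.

The usual approach applies the rate for all sick dogs, but that rate is raised by animals with normal total T4, who never enter this scheme. Among euthyroid dogs with low total T4, anywhere from 41% to 97% may have normal free T4. If the rest are low, we face 6 to 118 visits, costing £540 to £10,620. His request could cover only a third of the bill.

Those bounds come from sparse, mixed evidence whose spread remains unexplained, and measurement conditions can matter greatly. Before fixing the budget, he should check our laboratory's rate in comparable dogs with low total T4, on its present kit.

If only pooled records exist, he can estimate visits as 200 × f/t, with f the fraction having low free T4 and t the fraction having low total T4. This assumes that low free T4 is confined to dogs with low total T4.

The visits themselves should stay. Low results in a sick dog cannot establish hypothyroidism, so we should repeat them after recovery, two to four weeks after discharge.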